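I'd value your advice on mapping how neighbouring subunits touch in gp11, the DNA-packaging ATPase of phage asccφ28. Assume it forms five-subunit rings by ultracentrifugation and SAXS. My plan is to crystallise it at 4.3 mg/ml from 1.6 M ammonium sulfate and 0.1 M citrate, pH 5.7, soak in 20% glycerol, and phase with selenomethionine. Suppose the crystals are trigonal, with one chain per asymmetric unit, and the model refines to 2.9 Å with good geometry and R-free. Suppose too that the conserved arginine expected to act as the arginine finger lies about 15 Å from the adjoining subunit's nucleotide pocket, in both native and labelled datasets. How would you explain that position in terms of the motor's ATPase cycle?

I wouldn't explain it through the ATPase cycle, because the adjoining chain in that crystal can't be taken as a neighbour in the five-subunit ring. The 15 Å most likely reflects crystal packing.

With one chain per asymmetric unit, every neighbour is generated by crystallographic symmetry. A trigonal lattice can supply threefold rotations or screws, twofolds and translations, but no crystal lattice has a fivefold axis. An ordered pentamer would need at least five chains in the asymmetric unit. So the ring has come apart or rearranged during crystallisation, perhaps encouraged by the high sulfate and low pH. If the space group has a screw axis, you may have a helix that reuses part of the real interface, but a 120° step in place of 72° could easily pull the arginine away from the pocket.

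Good geometry and R-free support your model of the chain, without saying whether its contacts are biological. Likewise, the native and selenomethionine data agree because they share the same packing.

I'd keep the structure for the fold and nucleotide pocket, then check the oligomeric state in something close to the crystallisation buffer. For the contacts, screen for another crystal form with five or ten chains per asymmetric unit, perhaps with an ATP analogue, or try cryo-EM of the ring. Mixing arginine mutants with Walker-motif mutants and looking for restored hydrolysis could independently test whether that residue acts across subunits.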